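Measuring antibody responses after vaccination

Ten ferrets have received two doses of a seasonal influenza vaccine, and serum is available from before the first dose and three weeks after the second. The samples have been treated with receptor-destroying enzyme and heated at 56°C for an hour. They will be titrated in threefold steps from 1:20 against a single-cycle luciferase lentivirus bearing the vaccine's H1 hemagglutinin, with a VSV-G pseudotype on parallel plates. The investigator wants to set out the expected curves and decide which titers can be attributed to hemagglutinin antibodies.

The control envelope must be validated before any expected curves are drawn. Ferret sera can neutralize VSV-G pseudotypes nonspecifically, even after heating and enzyme treatment. An animal that has never encountered VSV may therefore give a curve that is depressed in concentrated serum and recovers with dilution. Requiring a flat VSV-G curve could disqualify perfectly good samples.

Begin with RdPro, a modified envelope from the feline endogenous retrovirus RD114, which has been reported to be unaffected by ferret sera. The choice depends on the species. Either envelope suits mouse sera, with VSV-G being easier to produce, and both should be tested for other species.

Next, pilot RdPro, VSV-G, and the H1 virus with several paired bleeds. Use the cells, backbone, and serum treatment intended for the main assay. Cover the whole series, especially 1:20, and include replicate no-serum wells and virus-free background wells. For each virus separately, calculate:

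Percent infectivity = 100 × (signal with serum − background) / (signal without serum − background).

Accept a control that stays near 100% without a dose-dependent trend, taking the tolerance from the scatter among no-serum replicates. Only then write the acceptance criteria, and revisit them whenever the serum source or treatment changes.

Read the curves together. If VSV-G falls, RdPro stays flat, and pre-immune serum spares the H1 virus, the inhibition is probably peculiar to VSV-G and the H1 titer stands. If both controls fall, investigate cytotoxicity or general inhibition. If pre-immune serum inhibits the H1 virus, look for residual inhibitors or prior exposure.

Where VSV-G is the only control available and proves inhibited, normalize to no-serum wells and judge specificity from the paired pre-immune sera. Dividing by an inhibited control understates neutralization.

The evidence for this advice is thin, and the size, frequency, and mechanism of the inhibition are not established. The pilot must therefore verify RdPro too.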